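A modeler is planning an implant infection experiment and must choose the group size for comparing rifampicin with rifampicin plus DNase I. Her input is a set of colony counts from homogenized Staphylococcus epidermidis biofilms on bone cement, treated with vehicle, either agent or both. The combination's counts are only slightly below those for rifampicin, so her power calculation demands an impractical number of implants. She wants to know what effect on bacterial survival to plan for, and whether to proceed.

The effect size must be derived from what a plate counts. If N living cells occupy colony-forming particles averaging k living cells each, then CFU = N/k. Let V, E, A and C denote mean log10 counts, including shed cells, for vehicle, enzyme, antibiotic and combination. Then:

C − A = log10(N_C/N_A) + log10(k_A/k_C).

She needs the first term, but has used the sum. The second is positive whenever DNase separates aggregates that homogenization leaves whole. A fourfold drop in k would add 0.6 log10, enough to erase a further 75% kill.

If enzyme alone leaves viable numbers unchanged, E − V = log10(k_V/k_E). If it also shrinks particles by the same factor under rifampicin, subtraction gives:

log10(N_C/N_A) = (C − A) − (E − V).

Neither assumption is guaranteed, so she should examine fresh homogenates. If aggregation differs, she should remove the drug and recount split samples from all arms after mild sonication, validated to give plateau counts and matching particle sizes without killing dispersed cells.

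That difference and its uncertainty should set the group size, with the same recovery procedure used for the implants. The benefit may still prove too small to pursue.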